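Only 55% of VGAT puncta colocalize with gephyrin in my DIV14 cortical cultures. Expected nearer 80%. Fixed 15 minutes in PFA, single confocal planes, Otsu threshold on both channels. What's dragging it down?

Otsu on the gephyrin channel is my first suspect. It works poorly when puncta occupy a small fraction of the image, and bright somata or aggregates can push the cutoff above real, dim clusters. Look at the raw gephyrin signal beneath about 50 VGAT puncta scored as negative, since what you see there will separate most of the causes.

If there's a visible cluster that the mask missed, fix the detection. Restrict analysis to dendrites, subtract background with a rolling ball of about 1 µm radius, and use a local threshold or spot detector, tuned against a few hand-counted fields.

If the cluster was detected but sits beside the bouton, your overlap rule is too strict. The markers are on opposite sides of the synapse, so accept centers within about 0.5 µm. Single planes also miss partners just above or below focus, especially around somata, so take short stacks at 0.2 to 0.3 µm steps with roughly 70 nm pixels. Shift one channel by a couple of microns along the dendrite to check that looser criteria aren't just adding chance matches.

If the unpaired VGAT puncta are small and away from dendrites, they're probably transport packets or boutons without a postsynaptic partner. Add MAP2, count only those touching a dendrite or soma, and set a minimum area of around 0.1 µm².

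If gephyrin is faint everywhere, look at the staining. Fifteen minutes in PFA is normally fine, but gephyrin is sensitive to fixation, so compare sister coverslips given 8 to 10 minutes in 4% PFA or 10 minutes in methanol at −20°C. Methanol often sharpens the clusters, at the cost of most native GFP fluorescence.

Should you still get 60 to 70% with clean staining and careful hand counts, it may simply be right for your cultures. Inhibitory synapses are still maturing at DIV14, and a sister coverslip fixed at DIV21 will show whether the figure climbs.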